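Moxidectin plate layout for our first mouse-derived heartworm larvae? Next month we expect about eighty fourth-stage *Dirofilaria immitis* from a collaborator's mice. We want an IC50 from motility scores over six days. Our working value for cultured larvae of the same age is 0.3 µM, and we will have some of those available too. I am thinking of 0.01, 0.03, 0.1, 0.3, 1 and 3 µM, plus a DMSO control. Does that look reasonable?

Bracketing the known IC50 is the usual approach, but your value belongs to cultured larvae, and the whole plate would sit below the concentration you are looking for. Mouse-reared larvae have a moxidectin IC50 in the tens of micromolar, more than a hundredfold higher. You could spend all eighty and get a nearly flat line.

Start with a handful from each source, side by side for six days, in vehicle and at 0.3, 3, 30 and about 100 µM. Skip any concentration that precipitates.

For the main plate, pencil in 0.3, 3, 10, 30, 60 and 100 µM, with DMSO matched across all wells, including the control. This puts most doses near the expected response. Plain tenfold steps up to 100 µM would work, although they only just clear the IC50. Add 200–300 µM only if the drug stays in solution.

If your mouse larvae never reach 50% immotility, report the IC50 as above the highest usable dose. Otherwise, shift the pencilled series to centre on their crossing, and then commit the batch.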